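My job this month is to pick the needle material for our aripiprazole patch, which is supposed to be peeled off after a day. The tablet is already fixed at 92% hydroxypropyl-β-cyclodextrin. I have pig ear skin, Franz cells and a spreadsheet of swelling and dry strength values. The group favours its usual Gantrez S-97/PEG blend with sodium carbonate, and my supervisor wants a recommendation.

The spreadsheet describes the gel without its tablet. In use, the needles will soak for hours in concentrated cyclodextrin, and that can make this Gantrez blend part with its tips in the skin. Being crosslinked and strong when dry doesn't rule it out. So the thing I have to qualify is the gel and tablet together.

First, I'll make PVA/PVP arrays, which stand a better chance. By weight, the aqueous mix needs 15% PVA of 85–124 kDa, 10% PVP of 58 kDa and 1.5% citric acid. Once cast and dried, it gets three hours at 130 °C.

Second, both materials go into ear skin beneath our real tablet, in replicate, for the entire 24 hours. This is the step I can't shorten, because the onset of breakage is unknown.

Third, each needs a matching arm with glucose standing in for cyclodextrin. That gives me a similar sugar without inclusion complexes. It is only a control, as I'd expect little or no drug to cross without the solubiliser.

Fourth, I'll put every peeled array and its uncleaned skin under the microscope. Pale specks in the holes would be easy to dismiss as aripiprazole, so I'll see whether they line up with truncated needles.

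Fifth, I'll log a percentage for each replicate, using 100 × needles missing tips / needles originally present.

Finally, I'll read the pattern. Failure under both tablets suggests trouble with cure, swelling or my technique. Failure under cyclodextrin alone suggests incompatibility, and that gel is out. Permeation settles the choice among survivors, with no credit for swelling more.

I should tell my supervisor that this concern rests on little evidence, and that interaction between cyclodextrin hydroxyls and the network is just a hypothesis. Still, if the group insists on Gantrez, we should plan for retained tips.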